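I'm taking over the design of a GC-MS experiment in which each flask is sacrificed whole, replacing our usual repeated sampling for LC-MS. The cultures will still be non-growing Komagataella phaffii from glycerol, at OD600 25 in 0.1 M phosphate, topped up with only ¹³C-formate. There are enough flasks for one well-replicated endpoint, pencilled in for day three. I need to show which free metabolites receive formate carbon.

Changing the instrument and sampling layout leaves the biology as it was. These cells accumulate label in their free pools, then lose some even when refed, so day three would undersell assimilation. With a single endpoint, I'd never see that happening. Methionine wouldn't warn me either, because its label lasts. Only serine, glycine and aspartate holding up over time would persuade me to go later. I'll spend my flasks, including unlabelled controls, on a harvest at about 24 hours.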